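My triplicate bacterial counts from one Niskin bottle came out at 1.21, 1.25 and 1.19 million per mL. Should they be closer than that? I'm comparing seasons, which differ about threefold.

No, those are good replicates. The mean is 1.22 million per mL with a standard deviation of 0.03 million, giving a coefficient of variation of 2.5%. Up to about 5% is normal for flow cytometry, and around 10% is common for microscopy. A threefold seasonal difference is far larger than that, so carry on as you are.

Triplicates from one Niskin tell you how precise your subsampling and counting are, so average them and treat the result as one observation. The replication for your seasonal comparison comes from separate sampling dates, ideally at least three to five per season at the same station and depth, since abundance can shift a good deal from week to week. If time is tight, drop to duplicate counts and put the effort into more dates. Compare the seasons using log-transformed counts.

Keep the fixative, storage, staining and counting settings the same all year. It's also worth freezing a batch of aliquots from one fixed sample at -80 °C and running one with each session, so you can see that the method hasn't drifted between seasons.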